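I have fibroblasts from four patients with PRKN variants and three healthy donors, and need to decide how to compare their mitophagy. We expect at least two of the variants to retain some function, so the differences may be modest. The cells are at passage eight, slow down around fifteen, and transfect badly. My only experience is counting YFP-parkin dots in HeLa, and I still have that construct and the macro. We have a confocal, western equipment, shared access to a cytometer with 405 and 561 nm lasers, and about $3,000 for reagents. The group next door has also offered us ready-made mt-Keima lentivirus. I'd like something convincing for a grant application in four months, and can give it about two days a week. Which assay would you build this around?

I'd use mt-Keima by flow cytometry, which can resolve modest differences with endogenous parkin. Skip YFP-parkin, which would mask your patients' defects.

Freeze backups now, pilot the virus on one control, then transduce all seven lines to roughly 30 to 50% positive. Compare vehicle with 1 µM each antimycin and oligomycin at about 6 and 24 hours, including a 100 nM bafilomycin control. Run cells live, measuring the 561/405 excitation ratio with emission near 610 nm (check both filters). Aim for 10,000 positive cells per sample and three passage-matched runs before passage thirteen, treating donors as your replicates.

Spend the money on cytometer time and antibodies for MFN2 and phospho-Ser65 ubiquitin. Blots after two to four hours of treatment provide independent support, and your fallback if the Keima response is weak.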